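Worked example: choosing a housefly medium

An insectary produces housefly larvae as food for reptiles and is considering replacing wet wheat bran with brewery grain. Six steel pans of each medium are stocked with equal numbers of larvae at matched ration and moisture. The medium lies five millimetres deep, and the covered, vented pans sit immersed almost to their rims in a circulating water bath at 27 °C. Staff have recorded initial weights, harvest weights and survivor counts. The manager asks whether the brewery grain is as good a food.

Before reading weight as a measure of food quality, consider whether the media could have created different temperatures. This happens in deep, damp, unsterilised material, where microbial and larval heat builds up faster than it escapes. One medium may peak early and another late, so agreement at harvest proves little, and the core must be followed from the first day.

In these pans, all the medium lies within five millimetres of steel held at 27 °C by moving water. Heat is carried away as it forms, and no hot core can develop. The existing records are sufficient.

For each pan, subtract the initial mean larval weight from the harvest mean. Average these gains for each medium, and calculate the difference with a 95% Welch confidence interval. There are six replicates per medium, because larvae sharing a pan are not independent. Report the proportion surviving as well, since a few large survivors can conceal a poor crop. If the interval excludes any loss large enough to matter and survival is comparable, brewery grain is a suitable replacement under these conditions.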